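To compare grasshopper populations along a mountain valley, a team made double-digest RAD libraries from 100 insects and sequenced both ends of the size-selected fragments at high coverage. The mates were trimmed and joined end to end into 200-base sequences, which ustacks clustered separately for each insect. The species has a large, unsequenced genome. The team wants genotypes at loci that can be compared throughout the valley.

Begin with the digest. Both fragment ends are fixed by restriction sites, so a locus yields the same stretch of DNA in every insect that retains those sites, just as in GBS. The first clustering reduces its reads to one consensus per insect.

Matching these ought to get easier with more reads. Yet cstacks can silently lose the majority of shared tags, with deep ones especially affected. The cause is unsettled, but the data suggest another route.

1. Consensus sequences from one locus are equal in length and nearly identical, which is what ustacks expects of reads. Therefore, name each uniquely with its insect's identifier and pool them as FASTQ records of constant high quality.
2. Read support was established in the first round, so even a lone record is meaningful. Run ustacks with `-m 1`. Mismatches now reflect variation between insects, making `-M 2 -N 4` a reasonable start.
3. One insect may contribute several records, so presence equals the number of distinct insects in a cluster divided by 100. Keep clusters reaching 50%.
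4. Alleles differing at four of 200 bases can remain in separate clusters despite being 98% identical. An aligner would send each allele's reads to its own tag, leaving no variant to detect. Hence, compare all retained tags with blastn and keep one per group at 98% identity or more.
5. Both alleles now map together. Align the trimmed reads with Bowtie 2 and genotype with GATK, demanding about eight reads so that both are likely to be sampled. Discard SNPs flanking the join, where indels produce artifacts.

This reasoning carries over to double-digest RAD, but practical support is confined to a few plant datasets and older software. Check that nearly all shared cstacks tags are recovered and that yield levels off as subsampled depth increases. Expect little benefit if cstacks already does well. Screen for repeats, and tighten the mismatch and identity settings if excess heterozygosity points to merged paralogs.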